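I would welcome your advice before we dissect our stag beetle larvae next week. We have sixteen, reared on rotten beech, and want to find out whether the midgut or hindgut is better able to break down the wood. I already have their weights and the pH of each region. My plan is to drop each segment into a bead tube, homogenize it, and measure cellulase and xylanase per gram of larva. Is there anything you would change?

Separate each segment's contents from its wall before bead beating. Midgut wood sits inside the peritrophic membrane, probably beyond the reach of wall enzymes, so counting those could make the wrong region win. Slit each segment and any membrane in cold buffer, rinse without scraping, and tube the fluid and particles apart from the tissue. Assay both fractions at the region's pH, including detergent extracts of their pellets. Rank regions by total luminal activity per gram of larva. Species differ and the evidence is limited, so use your wall readings to see how much the separation mattered.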